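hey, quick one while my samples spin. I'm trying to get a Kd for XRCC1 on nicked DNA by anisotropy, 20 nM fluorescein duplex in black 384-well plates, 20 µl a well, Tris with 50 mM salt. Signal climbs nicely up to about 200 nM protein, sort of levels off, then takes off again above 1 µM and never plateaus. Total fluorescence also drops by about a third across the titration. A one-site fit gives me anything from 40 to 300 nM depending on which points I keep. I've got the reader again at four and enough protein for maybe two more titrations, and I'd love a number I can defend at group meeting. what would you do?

I'd change the conditions before spending more protein. You most likely have nick binding followed by nonspecific binding along the duplex or at its ends, possibly with aggregation above 1 µM, so a one-site fit won't hold. The dimming suggests protein is quenching the fluorescein, though DNA sticking to the wells could contribute.

Before four, spin the protein hard for ten minutes and make buffer with 100 to 150 mM salt and 0.01% Tween 20, at pH 7.5 to 8. Use nonbinding plates if available. Drop the DNA to 5 nM if the signal allows, since 20 nM is close to your Kd, and keep the amount of protein storage buffer equal in every well, because glycerol and pH both affect the reading.

Test a few wells first at zero, 200 nM and 1.5 µM protein, and back off the salt if the first phase disappears. Then run twelve twofold dilutions from 1 µM against nicked DNA, and the same against the intact duplex. Skipping the higher concentrations should pay for duplicates. Include DNA alone and a protein-only blank for scatter, spin the plate, and read at 15 and 30 minutes to check equilibration.

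Fit with the quadratic binding equation, adding a linear nonspecific term if it still climbs. If the dimming persists and tracks binding, correct for it: fraction bound is (r − rfree)/[(r − rfree) + Q(rbound − r)], where Q is bound intensity divided by free. Take Q at the first plateau.

At group meeting, give an apparent Kd with its confidence interval and salt concentration, and show both curves. If they overlap, you're measuring general DNA binding. If there's still no clean plateau, give the approximate midpoint of the first phase and follow up with a gel shift.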